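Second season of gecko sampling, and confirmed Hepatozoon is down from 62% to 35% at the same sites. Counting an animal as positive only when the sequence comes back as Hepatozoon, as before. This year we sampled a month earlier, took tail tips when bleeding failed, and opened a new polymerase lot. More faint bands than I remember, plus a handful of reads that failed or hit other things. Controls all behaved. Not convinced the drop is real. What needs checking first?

Check the tail tips first, by splitting this year's prevalence by sample type. They contain less blood and more host DNA, which could explain both faint bands and off-target reads. If blood samples alone are near 62%, you have your likely cause.

- Tail tips may be missing light infections. Compare blood and tail from any animals with both, and retest tail negatives in triplicate, neat and diluted tenfold to reveal inhibition.
- The new polymerase may be less sensitive, which a strong positive control would hide. Run about ten of last year's positives, including weak ones, and a dilution series with both lots. Replace the new lot if it loses out. If the old one is gone, use another hot-start enzyme.
- Failed reads may be hiding positives. Score them as unresolved, then reamplify and resequence. Off-target reads don't exclude Hepatozoon either. If you use HepF300/HepR900, these can favor Schellackia or Lankesterella in mixed infections, so even a clean read of either leaves Hepatozoon unresolved. Retest off-target samples from both years with hemogregarine-specific primers, such as the HEMO pair. Counting all unresolved animals as positive shows how much they could explain, though a handful is unlikely to close 27 points.
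- Earlier sampling could mean lower parasitemia or a different age mix. Compare adults by site, and read smears if you have them.

If the drop survives in blood samples with a verified assay, it is probably real for those dates. Separating season from year will take resampling in the original month.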